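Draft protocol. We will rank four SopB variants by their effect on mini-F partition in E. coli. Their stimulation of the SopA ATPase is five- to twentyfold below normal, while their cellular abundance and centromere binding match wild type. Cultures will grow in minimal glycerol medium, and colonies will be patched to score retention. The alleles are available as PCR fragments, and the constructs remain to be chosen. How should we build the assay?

Comments. Degradation is the customary worry with mutant proteins, but these are as abundant as wild type.

More troublesome is that all four retain some activity, and will be scored only on whether a job gets done. If a little activity suffices, very unequal proteins earn the same score. Cells that lose nine-tenths of the receptor US28 keep about half its signal, probably because a little receptor nearly saturates the pathway.

Retention is similarly unresponsive when sopAB sits beside sopC, though the reason is unsettled. Your milder variants could tie with wild type, and the ranking would be lost. A constitutive promoter won't cure this. Separating the genes from the centromere can turn effects of sixfold or less into several hundredfold or more, so proceed as follows.

1. Build a test plasmid with sopC, lacking sopAB and any killing system.
2. Supply each complete operon from a lac promoter on pSC101, in a host lacking Lac repressor.
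3. Run wild type and empty vector first, adjusting expression until wild type stabilizes fully.
4. Select only for the supply vector, sample unstable alleles early, and calculate loss per generation relative to wild type.
5. Measure the same alleles at the native locus and report both rankings.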